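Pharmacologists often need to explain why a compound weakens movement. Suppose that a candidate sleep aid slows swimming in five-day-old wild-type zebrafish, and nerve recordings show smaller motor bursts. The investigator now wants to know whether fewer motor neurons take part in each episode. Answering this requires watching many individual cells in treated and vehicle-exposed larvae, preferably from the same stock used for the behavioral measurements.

Load the neurons by removing the skin alone and soaking the intact muscle in indicator for one hour. Peripheral motor axons are believed to take up the dye, so about four in five local motor neurons should label, with little contribution from sensory cells. Cutting toward the cord may destroy that pathway and stain interneurons, whose drug responses would then be mistaken for motor effects. Shortening the soak risks faint somata.

Prepare 50 µg of Calcium Green-1 AM in 20 µL of Pluronic F-127:DMSO (1:4), diluted 1:50 in Ringer's solution. Skin both midbody flanks under 0.02% tricaine, incubate away from light, and rinse well. After paralysis and anesthetic washout, introduce the compound or vehicle and image at about 20 Hz alongside a nerve recording. Compare the fractions of cells rising more than 10% above their background-corrected baseline, provided resting noise falls well below that level.

The selectivity estimate is provisional and derives from another dye, Rhod-2 AM. It can be checked by loading that dye into larvae with GFP-marked motor neurons.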